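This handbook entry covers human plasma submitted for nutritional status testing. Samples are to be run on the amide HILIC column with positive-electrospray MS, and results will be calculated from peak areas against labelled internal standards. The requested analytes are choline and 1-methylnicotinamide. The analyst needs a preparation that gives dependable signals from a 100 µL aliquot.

1. Prepare these samples by protein precipitation alone. Add the internal standards and 300 µL of cold acetonitrile to 100 µL of plasma. This keeps both analytes in the extract, whereas cation-exchange cleanup removes them almost entirely.
2. Centrifuge and transfer the supernatant to a vial, so that precipitated protein stays off the column.
3. Do not add the desalting cartridge used for amino acid panels. Those panels benefit because sodium suppresses ionization near its band. In that work, cleanup cuts the sodium cluster more than tenfold and is kept when targets gain, even though most amino acids eluting after sodium show larger [M+2Na−H]⁺ peaks. This request covers only two compounds that the cartridge would take away, and a cleaner spray cannot make up for their loss.
4. Prepare calibrators and a blank by the same route, so that they reflect the handling of the samples.
5. Inject the precipitated extracts and report choline and 1-methylnicotinamide from their area ratios to the internal standards, as usual.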